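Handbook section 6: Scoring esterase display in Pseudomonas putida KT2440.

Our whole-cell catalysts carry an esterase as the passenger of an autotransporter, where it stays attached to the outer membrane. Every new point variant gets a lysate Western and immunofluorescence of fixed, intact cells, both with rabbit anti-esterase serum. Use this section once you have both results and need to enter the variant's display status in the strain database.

1. Accept staining of intact cells as display. Enter dark variants with normal bands as "not detected by this antibody". One substitution may hide a displayed enzyme's epitopes, which denaturation uncovers on blots. Evidence on this is sparse, so test each variant.
2. Digest unfixed cells (10^9/mL) with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic protein. Stop the reaction and blot beside untreated cells with our serum. Band loss shows exposure without relying on folded epitopes.
3. Add triple FLAG to parent and variant passengers, away from the substitution, and verify unchanged expression. Co-stain with untagged and export-defective controls in the same host, because strain background can affect staining. Tag signal reveals enzyme that the serum misses.
4. Enter "displayed" if either test shows exposure, preferably both. Enter conflicts as unresolved.
5. Enter "export-defective" only for expressed, unreleased protein that lacks surface tag and resists shaving until permeabilized, which excludes a protease-resistant fold. Empty medium alone proves nothing, because this passenger stays attached.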